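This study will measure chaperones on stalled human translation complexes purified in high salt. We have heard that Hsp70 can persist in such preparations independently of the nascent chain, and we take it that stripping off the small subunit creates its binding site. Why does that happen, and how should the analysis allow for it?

With luciferase as the chain, washed particles lose most of their 40S and keep about one Hsp70 per five 60S across lengths. That Hsp70 crosslinks to eL24, with none detectably linked to luciferase. Subunit loss could loosen eL24 enough to make it a substrate, but this is a hypothesis, and Hsp70 could be there beforehand. Preserving the 40S therefore would not guarantee a clean signal.

We will compare identically washed chain-free 60S, quantify both subunits, vary chain length and map crosslinks. Constant occupancy with solely ribosomal contacts will be classified as probable background.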